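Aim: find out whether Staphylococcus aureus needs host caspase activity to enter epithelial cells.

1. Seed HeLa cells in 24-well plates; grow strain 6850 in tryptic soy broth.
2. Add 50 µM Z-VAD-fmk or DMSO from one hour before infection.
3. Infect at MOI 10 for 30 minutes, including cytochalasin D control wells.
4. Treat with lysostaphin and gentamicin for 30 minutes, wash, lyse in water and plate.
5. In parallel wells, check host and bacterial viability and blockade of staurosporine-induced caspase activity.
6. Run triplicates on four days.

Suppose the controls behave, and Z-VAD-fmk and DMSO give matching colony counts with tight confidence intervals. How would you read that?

Matching counts could mislead if the inhibitor had not worked, if the colonies did not represent internalized bacteria, or if a side effect concealed a real drop in entry.

Failed inhibition is unlikely. An hour's pretreatment at 50 µM is a substantial exposure to an irreversible inhibitor, and the staurosporine control shows that it works in your cells. That readout mainly reflects executioner caspases, and Z-VAD-fmk does not inhibit every family member equally, but its coverage at this dose is broad.

Surface-bound survivors could flatten a difference, but lysostaphin with gentamicin kills extracellular S. aureus efficiently, and the fall with cytochalasin D shows that your counts mostly reflect actin-dependent uptake. Washing limits carryover into the lysate, while the staphylococcal wall tolerates brief exposure to water. DMSO can affect membranes, but it is present in both arms.

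Z-VAD-fmk also inhibits some cathepsins and N-glycanase, and can promote necroptosis in susceptible cells. Those actions would complicate a changed count much more than an unchanged one. To hide an entry defect here, they would have to improve bacterial recovery by almost exactly the amount that entry fell, within one hour. HeLa cells also generally lack the RIPK3 needed for necroptosis. Strain 6850 is cytotoxic and could let gentamicin into damaged cells, but phagosomal escape, replication and host killing mostly come later, and your viability controls argue against early damage.

I would read the result as it stands: entry of strain 6850 into HeLa cells under these conditions does not appreciably require Z-VAD-sensitive caspase activity. I am fairly confident that the risk of a concealed requirement is small, and I would not change the experiment.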